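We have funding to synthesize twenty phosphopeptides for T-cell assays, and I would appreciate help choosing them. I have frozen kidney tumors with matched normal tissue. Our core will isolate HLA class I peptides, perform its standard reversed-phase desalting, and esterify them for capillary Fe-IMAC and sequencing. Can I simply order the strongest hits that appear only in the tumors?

Your shortlist depends on what absence means, so settle the preparation first. C18 can drop hydrophilic candidates altogether. It also passes along ion-suppressing detergents and polymers, so a dirtier normal sample could make a shared peptide look tumor-specific. Ask the core to treat every specimen as follows.

1. Homogenize with 100 U/mL Benzonase plus 2 mM MgCl₂, without EDTA. Otherwise, co-purifying DNA can stop flow through the capillary.

2. Add equal amounts of phosphopeptide standards to the HLA eluates.

3. Most importantly, clean by hydrophilic interaction (HILIC) on conditioned tips holding 10 µL polyhydroxyethyl aspartamide. Use 90% acetonitrile containing 20 mM ammonium formate (pH 3) for loading and washing. Elute with 100 µL of 50% acetonitrile/0.2% acetic acid, twice.

4. Give the thoroughly dried peptides two treatments with 80 µL anhydrous 3 M methanolic HCl in a hood, drying between them. Fifteen minutes apiece converts nearly everything with fewer byproducts.

After enrichment, rank candidates from pairs whose standards respond comparably, remembering that nondetection never proves absence. The gain for phosphopeptides specifically is unproven, so compare cleanups on your largest specimen if you can spare some.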